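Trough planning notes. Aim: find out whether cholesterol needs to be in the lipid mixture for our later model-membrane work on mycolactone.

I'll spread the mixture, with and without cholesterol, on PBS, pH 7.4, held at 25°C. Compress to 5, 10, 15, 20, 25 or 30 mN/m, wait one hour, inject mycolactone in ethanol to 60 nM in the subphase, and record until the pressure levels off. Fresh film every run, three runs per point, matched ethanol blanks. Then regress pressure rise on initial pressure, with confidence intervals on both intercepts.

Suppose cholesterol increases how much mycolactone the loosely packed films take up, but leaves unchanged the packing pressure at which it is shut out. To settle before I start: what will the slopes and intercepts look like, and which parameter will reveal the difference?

The obvious expectation is two descending lines that meet on the horizontal axis. Greater uptake into loose films gives a larger pressure rise at low initial pressure, so the cholesterol line has the higher y-intercept. The x-intercept is the maximum insertion pressure, where mycolactone is shut out, and that is shared. Starting higher and ending at the same point, the cholesterol line must have the more negative slope.

Could film stiffness upset this? Pressure rise depends both on how much inserts and on how strongly the film resists compression. To hide the extra uptake, cholesterol would have to soften the film, whereas it generally condenses and stiffens fluid phospholipid films. That would widen the gap in the expected direction, although it means the ratio of the rises isn't a ratio of molecules inserted. Solvent effects are covered by subtracting the matched blanks, and fresh films prevent carryover.

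So the expectation holds. The y-intercept, the extrapolated rise at zero initial pressure, will reveal the difference, along with the steeper slope, while the x-intercepts should agree within error. I'll fit the eighteen runs per mixture and put confidence intervals on the differences between the fits. Comparing maximum insertion pressures alone would wrongly suggest that cholesterol does nothing. With this pattern, it changes the film's response to mycolactone and stays in the mixture.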